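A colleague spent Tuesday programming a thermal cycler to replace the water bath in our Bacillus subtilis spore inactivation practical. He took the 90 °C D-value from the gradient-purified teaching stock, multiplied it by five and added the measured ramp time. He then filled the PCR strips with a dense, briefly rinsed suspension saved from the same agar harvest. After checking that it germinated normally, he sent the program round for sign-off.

A D-value is obtained by heating one particular suspension, counting survivors over time and taking −1/slope of the log10 survival line. It reflects how that suspension was cleaned as well as its strain. Briefly rinsed spores, above all those from agar, outlive their gradient-purified counterparts in wet heat, and liquid in a PCR tube is still wet heat. This program will probably fall short of five logs. Normal germination offers no reassurance, nor would unchanged core water or calcium dipicolinate.

Before sign-off, he should run the rinsed suspension in the cycler at the class volume and density, remove tubes at intervals and plate them alongside an unheated control. He should take the observed time to a five-log drop, allowing for any curvature, and add sample heating lag and a batch margin. The final check belongs in the coldest well, with enough rinsed spores to measure that drop.

Breaking up clumps is no assured fix, because the cause of the extra resistance remains uncertain. Any new washing routine needs a new curve.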